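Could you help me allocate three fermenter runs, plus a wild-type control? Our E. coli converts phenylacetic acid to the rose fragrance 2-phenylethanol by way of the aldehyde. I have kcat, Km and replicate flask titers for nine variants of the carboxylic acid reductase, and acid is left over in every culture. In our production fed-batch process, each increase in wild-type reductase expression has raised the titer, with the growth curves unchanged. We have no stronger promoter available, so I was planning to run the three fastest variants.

Go ahead with the fastest three. Ranking by speed can mislead when a reductase makes aldehyde faster than the cell removes it. The aldehyde then harms the cells or is oxidized back to acid, so leftover acid can mean too much activity, and a slow variant deserves a vessel. But you have already raised activity under production conditions, and you got more product at no cost to growth. That points to the reductase as a limiting step, with aldehyde removal keeping up.

1. Drop any variant that grows poorly in flasks or whose titer falls clearly below wild type, given your replicate scatter.
2. For the others, calculate v = kcat × S/(Km + S) at several plausible intracellular acid concentrations S. Compare kcat/Km as well, since S is uncertain.
3. Run the three that are most consistently fast beside wild type, using the same promoter and feed.
4. Sample product, acid and biomass throughout.

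Then repeat the best fed-batch run to confirm the gain before you make further mutations.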